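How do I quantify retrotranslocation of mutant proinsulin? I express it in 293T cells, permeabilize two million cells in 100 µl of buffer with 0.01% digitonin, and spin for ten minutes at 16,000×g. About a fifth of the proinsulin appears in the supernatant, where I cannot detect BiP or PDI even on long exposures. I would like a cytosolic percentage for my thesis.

The usual calculation, supernatant over total, wrongly counts proinsulin inside ER-to-Golgi vesicles as cytosolic. Those vesicles escape your spin and carry little BiP or PDI, so one fifth is a ceiling on the free protein you extracted.

Give that supernatant 30 minutes at 100,000×g and 4°C, then check that the vesicle protein ERGIC-53 has moved into the new pellet. Test both supernatants with trypsin, with and without Triton X-100. Proinsulin that survives only without detergent is enclosed. Your percentage is 100 × final supernatant / (final supernatant + both pellets), corrected for cell equivalents.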